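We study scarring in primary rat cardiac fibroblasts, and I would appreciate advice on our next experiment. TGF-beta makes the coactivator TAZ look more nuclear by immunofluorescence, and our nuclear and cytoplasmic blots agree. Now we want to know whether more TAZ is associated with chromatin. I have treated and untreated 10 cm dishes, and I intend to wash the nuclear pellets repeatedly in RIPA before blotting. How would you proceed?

Keep your localization result, since standard fractions supported by microscopy answer that question. For chromatin, the essential change is to crosslink before breaking the cells. TAZ, like its relative YAP1, binds DNA through partners, and RIPA could dislodge it without disturbing histones. The reducible crosslinker DSP holds YAP1 with chromatin even when guanidine removes most background protein.

That evidence is mostly qualitative and from human cells, and washout varies between labs for unidentified reasons. Validate it for rat TAZ by including dishes without DSP, verifying actin removal and comparing the trend with your images.

Process each dish as follows, with no reductant before the final step.

1. Wash off the medium, because amines use up DSP. Apply 6 mL of 1 mM DSP in PBS, freshly diluted from DMSO, for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes and wash three times in PBS.
3. Collect in 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, containing RNase and protease inhibitors.
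4. Centrifuge for 10 minutes at 15,000 × g and 4°C.
5. Give the pellet five 400 µL PBS rinses so that guanidine cannot precipitate SDS. Resuspend in PBS and centrifuge for 2 minutes at 10,000 × g.
6. Because insoluble protein need not be on chromatin, briefly sonicate a replicate pellet in 100 µL lysis buffer lacking guanidine. Add 2 mM CaCl₂ and micrococcal nuclease, titrated by DNA release on a gel. Incubate for 30 minutes at 37°C, centrifuge for 30 minutes at 20,000 × g and keep both fractions.
7. Sonicate all samples briefly in LDS buffer with DTT, then heat for 10 minutes at 70°C.

Nuclease frees roughly half of YAP1, though TAZ may differ. Blot equal cell equivalents and read H3 in the corresponding pellets, where histones remain.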